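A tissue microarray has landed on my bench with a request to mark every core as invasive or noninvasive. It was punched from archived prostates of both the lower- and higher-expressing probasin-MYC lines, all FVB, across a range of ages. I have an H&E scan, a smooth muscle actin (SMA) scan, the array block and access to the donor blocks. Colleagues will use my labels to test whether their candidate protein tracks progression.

Can I label cores from these two scans? At best I could say suspected invasion. Cribriform prostatic intraepithelial neoplasia (PIN) often has next to no muscle despite keeping basal cells, so SMA would push precursors into the invasive column. A narrow punch could also miss the few basal cells a gland has left.

First, I will cut three consecutive array sections for H&E, SMA and p63. Benign glands must show p63-positive nuclei before I trust any negative. A luminal keratin cannot stand in, since it marks precursors too.

Next, I will trace each muscle-poor edge on the p63 section. The label of unequivocal carcinoma needs both infiltration into stroma or fat and total basal cell loss. I will verify that loss deeper in the block, returning to the donor tissue whenever the punch cuts through a lesion.

Then I will sort the remainder. Atypical columnar cells with preserved polarity, open lumens and a mostly complete basal layer are PIN. Unpolarized layers spanning the lumen, with some basal cells and nothing entering stroma, are cribriform PIN. Little nests reaching stroma where SMA is absent are apparent microinvasion, annotated for basal cells and kept apart from carcinoma. My colleagues will thus need four labels.

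Those nests sprout from cribriform glands and have quieter nuclei than PIN, so nuclear grade cannot be my screen. Lymphocytes nearby are a hint without being proof. I will not insist on brighter MYC or absent Nkx3.1 either.

Nobody has given these descriptive rules a reliable error rate. I will read a few rows with p63 hidden and then revealed, and freeze my conventions before scoring the full array. Finally, I will check the ages. Frequent carcinoma well before a year in the lower-expressing line would send me back to the stains, whereas the other line should progress sooner.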